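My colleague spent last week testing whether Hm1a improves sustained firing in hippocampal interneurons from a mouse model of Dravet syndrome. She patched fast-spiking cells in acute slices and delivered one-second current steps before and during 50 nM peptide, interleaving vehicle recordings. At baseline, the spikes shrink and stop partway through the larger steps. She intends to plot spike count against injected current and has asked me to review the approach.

A hasty verdict would reject her spike counts as insensitive and discard the measurement that best answers her question.

Long steps can mislead when a cell already sustains its firing and the drug mainly changes its response to synaptic input near threshold. Somatic injection probably bypasses the dendritic amplification involved. For ordinary oriens interneurons or wild-type CA1 pyramidal cells, I would ask for synaptic stimulation set to about 50% spike probability and held constant through drug application.

Her fast-spiking cells, however, stop firing during the step. The protocol already exposes the failure she hopes to correct, and any recovery has room to appear as additional spikes. She should proceed as planned.

1. She should confirm that starting voltage, bridge balance and recording quality were comparable across conditions, applying the same exclusion rules to peptide and vehicle.
2. She should choose one spike detection criterion and use it throughout, since shrinking spikes make counts sensitive to that choice.
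3. She should count spikes at every current and plot each cell's paired curves, including the large steps where firing collapses.
4. She should subtract baseline from treatment counts at identical currents, and inspect the traces to see whether firing continues later into the step.
5. She should compare those changes with vehicle over the same interval, accounting for repeated steps within cells and for cells within animals.

An increase beyond vehicle, with spikes persisting where they previously failed, would support improved sustained firing. It would not reveal how much NaV1.1 the cells contain, and Hm1a may act on other sodium channel subtypes too. If counts do not improve, she can report that no rescue was detected under these conditions, together with the confidence interval. Neither conclusion requires a synaptic experiment.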